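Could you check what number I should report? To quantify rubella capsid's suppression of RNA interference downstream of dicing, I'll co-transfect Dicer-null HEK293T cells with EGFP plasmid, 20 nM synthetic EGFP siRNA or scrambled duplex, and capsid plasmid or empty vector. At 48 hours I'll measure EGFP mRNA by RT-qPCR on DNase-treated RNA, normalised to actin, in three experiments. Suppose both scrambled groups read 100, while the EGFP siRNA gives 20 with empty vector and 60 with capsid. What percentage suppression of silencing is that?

The number depends on the fall to 20 being real RNA interference. A duplex and its transfection reagent can also stress cells or compete with plasmid delivery, but your scrambled group receives both at the same dose. A sequence-dependent side effect would have to remove much of the EGFP message relative to actin, which is unlikely at 20 nM compared with ordinary on-target cleavage. Losing Dicer doesn't prevent this, because synthetic siRNAs can load into mammalian Ago2 without it.

Capsid binds RNA and could alter reporter or actin levels independently of silencing, but a general effect would also appear with the scrambled duplex, and those groups agree. Binding the siRNA and keeping it from RISC would itself be suppression downstream of dicing. Surviving plasmid DNA could inflate the qPCR signal, but it would have to escape DNase and do so preferentially in the capsid plus siRNA group to mimic this rescue, which is implausible.

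Report 50% suppression of silencing. Knockdown falls from 80% with empty vector to 40% with capsid, so suppression is (80 − 40)/80. Give those two knockdown values alongside it to make the definition clear, calculating each against its own scrambled control.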